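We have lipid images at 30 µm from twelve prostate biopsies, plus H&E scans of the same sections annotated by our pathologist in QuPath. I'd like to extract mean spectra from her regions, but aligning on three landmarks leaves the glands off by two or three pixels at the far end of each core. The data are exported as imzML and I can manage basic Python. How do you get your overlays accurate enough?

I'd fit an affine transform per core using 8 to 12 landmarks, covering both ends and edges. Three points fit exactly, hiding any error.

- Match gland lumens against a sharp ion or PCA image in Fiji's BigWarp. Ablation marks are even better, if visible.
- Check several unused landmarks, aiming for under one pixel. If local errors remain, switch to a thin-plate spline.
- Export the QuPath annotations as GeoJSON and transform them into MSI coordinates with scikit-image, using your landmark pairs.
- Average normalized spectra with pyimzML, keeping pixels at least 80% inside each region.

Remember that imzML coordinates usually start at one, and QuPath exports full-resolution coordinates. A rounded downsampling factor can itself cause drift along a core.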